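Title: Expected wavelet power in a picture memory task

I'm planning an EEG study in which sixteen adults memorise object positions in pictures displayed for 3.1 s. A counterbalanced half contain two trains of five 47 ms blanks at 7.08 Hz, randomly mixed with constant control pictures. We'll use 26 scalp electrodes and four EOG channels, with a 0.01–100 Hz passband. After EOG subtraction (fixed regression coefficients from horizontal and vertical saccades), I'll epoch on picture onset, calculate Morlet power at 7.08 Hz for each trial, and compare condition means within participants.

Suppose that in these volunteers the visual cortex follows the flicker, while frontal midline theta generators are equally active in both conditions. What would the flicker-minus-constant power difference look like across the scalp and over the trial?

You would expect a positive difference, largest over occipital and parietal electrodes, appearing in two bursts. Each should follow a train lasting about 0.7 s, lag it by roughly 0.1 s, and be smeared by a few hundred milliseconds, depending on wavelet width. Away from the trains it should approach zero. Equal frontal theta subtracts out, although volume conduction and the reference can leave a weaker copy of the visual response at central and frontal sites.

Could flicker provoke eye activity that survives correction and mimics this? Coefficients derived from saccades do correct blinks imperfectly. However, the residue would be largest beside the eyes and very small at the back of the head. Blinks and saccades are also sporadic, with most of their power below 7 Hz, and people will not blink in step with seven blanks a second. At most they would add a little broadband frontopolar power.

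The expectation therefore holds: two posterior bursts of 7.08 Hz power that track the trains and weaken towards the front.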